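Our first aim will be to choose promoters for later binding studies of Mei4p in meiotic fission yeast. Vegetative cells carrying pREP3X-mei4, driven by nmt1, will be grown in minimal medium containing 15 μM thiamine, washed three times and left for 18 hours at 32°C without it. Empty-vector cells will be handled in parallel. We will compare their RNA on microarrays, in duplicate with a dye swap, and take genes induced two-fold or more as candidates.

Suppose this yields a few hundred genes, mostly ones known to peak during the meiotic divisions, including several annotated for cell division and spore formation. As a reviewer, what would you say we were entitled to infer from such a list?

The nmt1 promoter becomes strongly active roughly 12–16 hours after thiamine removal, so an 18-hour sample captures a few hours of Mei4p overexpression. The parallel empty-vector culture accounts for thiamine withdrawal, and the dye swap for labelling bias.

You could infer that ectopic Mei4p is sufficient to raise these transcripts in vegetative cells, directly or indirectly. Their predominantly mid-meiotic timing and their annotations support a role for Mei4p in activating the programme for meiotic division and sporulation. The list does not establish promoter occupancy or a requirement for Mei4p during meiosis, but your aim needs neither yet. It is a sound basis for choosing promoters for the binding studies.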